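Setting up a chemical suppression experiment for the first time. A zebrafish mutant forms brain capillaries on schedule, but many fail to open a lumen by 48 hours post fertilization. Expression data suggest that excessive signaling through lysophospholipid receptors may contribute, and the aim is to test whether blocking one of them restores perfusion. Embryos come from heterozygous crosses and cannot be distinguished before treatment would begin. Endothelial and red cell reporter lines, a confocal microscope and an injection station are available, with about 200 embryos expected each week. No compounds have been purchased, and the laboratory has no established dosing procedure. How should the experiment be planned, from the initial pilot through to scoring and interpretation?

Treat whole clutches with a small antagonist panel, score blind and genotype afterward. Unless your expression data favor another receptor, I would start with S1pr1, whose premature signaling can keep these lumens closed. Choose drugs by their activity in zebrafish, because mammalian labels for S1P antagonists can mislead.

1. Establish the baseline in week one. Measure the fraction of open capillaries in untreated mutants at 48 and 72 hours to distinguish failure from delay, and get single embryo genotyping working.
2. Buy TY52156 (sold for S1PR3, but acts on fish S1pr1), VPC23019 (apparently a broad S1P receptor blocker in fish) and Ki16425 for LPA1 and LPA3. Skip JTE-013, which may not block fish S1pr2. Freeze concentrated DMSO aliquots, following the supplier's solubility instructions.
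3. On wild types, pilot TY52156 at 100 µM and VPC23019 at 50 µM, reducing these if toxic, and Ki16425 at 1, 3, 10 and 30 µM, with matched DMSO. Use ten dechorionated embryos per well in 1 mL E3 at 28.5°C, from 28 to 48 hours, which spares early heart formation. Keep the highest dose that preserves heart rate and trunk flow. Expect normal wild-type capillaries with either S1P drug, though later blockade can cause brain bleeding.
4. Test one compound weekly, dividing the 200 embryos randomly among vehicle, that dose and a third of it. This gives about 16 mutants per group, enough to spot a substantial rescue.
5. Image the hindbrain central arteries with both reporters, alternating treatment groups so that age doesn't bias the result. If confocal time is limiting, run just vehicle and one dose. Keep embryos in numbered wells for genotyping.
6. Count total, lumenized and perfused capillaries in each embryo. Inject fluorescent dextran in a subset, since narrow lumens may carry plasma without red cells.
7. Repeat hits in three independent crosses, treating the embryo as the unit and accounting for clutch.

Convincing suppression means more perfused capillaries in mutants, increasing with dose, without a fall in total vessel number. Fish selectivity is provisional, so inject each candidate receptor's mRNA separately and check which overexpression phenotypes your hit rescues. Confirm with genetic reduction of the receptor and ideally an unrelated antagonist, such as Ex26 for S1pr1, checked the same way. Use partial knockdown for s1pr2 because complete loss causes cardia bifida. Rescue would implicate the receptor, though it could act in a parallel pathway.

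A negative result may reflect poor uptake or redundancy. Check that your S1P drugs restore lumens in wild types given the Wnt inhibitor IWR-1 (20 µM, 29 to 48 hours), then try earlier treatment, paired antagonists or F0 CRISPR against the leading receptors.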